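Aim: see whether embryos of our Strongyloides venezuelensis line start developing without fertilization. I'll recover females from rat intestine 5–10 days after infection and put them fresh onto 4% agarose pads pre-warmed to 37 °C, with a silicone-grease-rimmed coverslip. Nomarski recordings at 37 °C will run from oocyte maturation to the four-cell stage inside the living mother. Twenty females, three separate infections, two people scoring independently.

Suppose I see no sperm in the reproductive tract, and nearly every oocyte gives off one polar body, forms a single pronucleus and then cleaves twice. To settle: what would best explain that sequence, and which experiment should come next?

The best explanation is parthenogenesis, probably of the mitotic type. The next experiment should be DNA staining of the gonad and early embryos to follow the chromosomes through maturation.

Ordinary fertilization would give two polar bodies and two pronuclei. One polar body suggests a single maturation division that leaves the egg diploid, and one pronucleus with no visible sperm points to no paternal contribution.

Could removal from the host or the sealed mount have produced this sequence? Oxygen shortage or compression would tend to slow development, arrest it or cause assorted defects that worsen with time on the slide. To mislead here, damage would have to suppress exactly one polar body and remove the male pronucleus in nearly every egg, across three infections, while sparing two cleavages. It would also leave the missing sperm unexplained. The sequence in these fresh, warm mounts can therefore be taken as normal development.

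For the follow-up, fix females, stain with DAPI and count chromosomes in maturing oocytes and early blastomeres. Mitotic parthenogenesis predicts unpaired chromosomes at the diploid number, with sister chromatids separating at the single division. Paired bivalents would instead suggest a modified meiosis. The same slides will reveal any compact sperm nuclei too inconspicuous for Nomarski optics, testing whether sperm merely trigger development. Unreduced, unpaired chromosomes with no sperm nuclei would strongly support sperm-independent mitotic parthenogenesis.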